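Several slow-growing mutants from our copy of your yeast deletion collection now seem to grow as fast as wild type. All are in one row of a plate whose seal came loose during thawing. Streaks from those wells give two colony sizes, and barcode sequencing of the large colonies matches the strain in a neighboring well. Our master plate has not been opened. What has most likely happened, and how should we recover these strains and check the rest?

Almost certainly, liquid crossed between wells under the loose seal, and a faster neighbor overgrew your mutants. The barcode match points to contamination rather than suppressors.

1. Retire the working plate and repeat any experiments that used it since that thaw.
2. Keep the master frozen on dry ice, peel its seal carefully, and scrape the affected wells onto YPD with 200 µg/mL G418. Allow three to five days at 30°C.
3. Confirm several typical small colonies by barcode and absence of the ORF, then freeze in 15% glycerol. G418 alone cannot distinguish collection strains.
4. Rebuild the plate from the master. To trust earlier data, sequence barcodes from the old row and adjacent rows, since contamination between normal growers is invisible.

If a master well fails, purify and verify a small colony from your streaks. In future, spin thawed plates before unsealing.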